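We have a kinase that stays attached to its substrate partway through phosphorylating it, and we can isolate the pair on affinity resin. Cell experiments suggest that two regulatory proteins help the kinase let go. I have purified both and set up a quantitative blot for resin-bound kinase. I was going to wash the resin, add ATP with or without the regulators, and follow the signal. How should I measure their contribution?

Preincubate the washed resin with Mg-ADP, then follow release in the cold with modest ATP. A stalled kinase may retain ADP in cells yet lose it during isolation. If your regulators work by speeding ADP departure, an empty pocket lets ATP skip the very step they control, and active regulators will appear useless.

Borrow the aPKC–Lgl conditions as a starting point: 10 µM ADP and 10 mM MgCl2 in 20 mM Tris pH 7.4 with 150 mM NaCl, at 16 °C. Loading for 10–15 minutes without washout is a reasonable, unverified choice. Collect a starting sample, add regulators, and follow immediately with 100 µM ATP. Recover and wash resin at intervals over 15 minutes. Express kinase per bait relative to the start, and compare early slopes with ATP alone and regulators alone.

This should help only if ADP departure is the regulated, rate-limiting step, which is unproven for your kinase. Test ATP alone on loaded and unloaded resin. You want strong suppression by loading, which the regulators then overcome.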